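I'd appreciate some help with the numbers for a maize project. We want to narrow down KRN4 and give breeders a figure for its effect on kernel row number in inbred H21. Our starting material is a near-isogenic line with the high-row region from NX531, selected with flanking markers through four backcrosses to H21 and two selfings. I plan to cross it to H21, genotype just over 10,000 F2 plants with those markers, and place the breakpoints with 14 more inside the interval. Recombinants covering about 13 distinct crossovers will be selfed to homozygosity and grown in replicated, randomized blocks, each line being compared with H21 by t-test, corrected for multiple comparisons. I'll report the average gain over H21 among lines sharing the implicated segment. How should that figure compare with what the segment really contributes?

Let's start with the donor DNA we aren't tracking, since it could also affect row number. After four backcrosses and selfing, we expect roughly 3% of the unlinked genome to be from NX531. Crossing to H21 again halves that to about 1.5% in the average recombinant line. If the other loci together separated the parents by a generous six rows, the expected contribution would be roughly 0.1 row. We could be unlucky and retain one sizeable locus, but it would segregate independently of KRN4, appearing in carriers and noncarriers alike. It would be unlikely to mimic a consistent breakpoint pattern, and noncarrier lines sitting above H21 would reveal it.

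Next we can ask whether selecting significant results inflates the estimate. With a plant-to-plant standard deviation of roughly 1.5 rows and, say, 50 ears per line, each difference has a standard error near 0.3 row, before plot variation. An effect of one to two rows stands well clear of that. We are also averaging lines by the segment they carry, so including every carrier, significant or not, leaves little selection bias. Thirteen crossovers limit how finely we map, but don't bias the gain.

So we should expect the figure to be close to the segment's real contribution, probably within a few tenths of a row. We should report it with a confidence interval that allows for the shared H21 control, as the effect of replacing both H21 copies with the NX531 segment, in that background and those trial environments.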